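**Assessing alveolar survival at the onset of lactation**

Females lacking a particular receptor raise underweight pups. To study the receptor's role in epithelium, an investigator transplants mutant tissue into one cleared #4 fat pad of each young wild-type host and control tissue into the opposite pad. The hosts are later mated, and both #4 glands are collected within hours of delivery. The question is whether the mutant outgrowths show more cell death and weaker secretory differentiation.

When the aim is to explain poor pup growth in a whole-body mutant, both #3 and #4 need examination, because thoracic glands can involute while inguinal markers remain normal. Here, the only mutant epithelium lies in a #4 fat pad, and the question concerns that outgrowth. The thoracic glands contain host tissue alone. The usual analysis of the two #4 glands is therefore appropriate.

Confirm that each graft has grown, and record how much of the pad it fills. Fix and stain the two sides together. With the labels concealed, score alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Average the fields within each outgrowth, then make a paired comparison with the host as the replicate.

More cleaved caspase-3 supports a survival defect, while less pSTAT5 and β-casein supports impaired differentiation. Keep collection times closely matched, since grafts lack a teat connection and soon regress from milk stasis whatever their genotype. Report the findings as properties of the transplanted epithelium at this site.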